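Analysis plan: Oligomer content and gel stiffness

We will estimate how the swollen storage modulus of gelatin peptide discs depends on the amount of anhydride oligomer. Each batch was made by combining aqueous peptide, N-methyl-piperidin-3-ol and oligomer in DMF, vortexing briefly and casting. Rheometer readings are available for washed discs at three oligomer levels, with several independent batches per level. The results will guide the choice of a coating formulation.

Combining all stocks at once can lower the modulus when the base is concentrated K₂HPO₄. That salt forms a precipitate with the peptide, which must be mixed until clear before oligomer starts the reaction. These batches used N-methyl-piperidin-3-ol, so that cause is absent and one brief vortex was appropriate.

We will therefore analyse the readings as collected. We will average discs within each batch, plot batch means against oligomer level and report differences between levels with confidence intervals. No batch needs excluding or remaking because of its order of addition.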